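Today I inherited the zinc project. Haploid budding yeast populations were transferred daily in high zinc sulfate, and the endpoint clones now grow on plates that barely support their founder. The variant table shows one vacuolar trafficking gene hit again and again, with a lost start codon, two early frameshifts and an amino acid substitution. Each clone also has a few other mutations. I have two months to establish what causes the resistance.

A variant table records changes in DNA, and even a lost start or early frameshift does not tell me how much function survives. Deletions often mimic such alleles, but they can have the opposite phenotype. Evidence on how often is thin, so I need to check on zinc itself.

My priority is to install the start loss, one frameshift and the substitution individually in the founder, base for base, at the gene's own locus. The control will carry any marker they carry. A full deletion is an optional extra.

Founder, reconstructions and evolved clones will go side by side in tenfold spots, with and without the selecting zinc dose. Agreement on another metal or a zinc reporter would not settle anything about this plate. If a reconstruction equals its evolved clone, that allele is sufficient, even if the deletion dies.

Meanwhile I will backcross, looking for two resistant spores per tetrad and for resistance that travels with the allele. I will score the heterozygous diploid too, though recessiveness would not prove a null. If the reconstructions fall short, the cross will help me find what else contributes.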